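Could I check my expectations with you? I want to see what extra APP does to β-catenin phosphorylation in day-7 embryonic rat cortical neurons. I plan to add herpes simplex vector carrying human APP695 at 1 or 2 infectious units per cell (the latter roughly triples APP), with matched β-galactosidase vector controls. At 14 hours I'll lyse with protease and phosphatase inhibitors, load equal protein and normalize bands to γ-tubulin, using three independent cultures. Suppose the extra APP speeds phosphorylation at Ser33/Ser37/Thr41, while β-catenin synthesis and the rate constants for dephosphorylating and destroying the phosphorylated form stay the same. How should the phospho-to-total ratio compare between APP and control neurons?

The phospho-to-total ratio should be higher in the APP neurons, probably more so at 2 infectious units per cell than at 1.

Think of β-catenin as flowing from synthesis, through phosphorylation, to destruction. The ratio reflects how quickly molecules enter the phosphorylated state compared with how quickly they leave it. You're speeding entry and leaving both exit rate constants alone, so the phosphorylated fraction rises.

Could faster destruction erase that difference? At steady state, destruction must match synthesis, so if this is the main disposal route, the amount of phosphorylated protein settles back near the control level. But the unphosphorylated pool shrinks, lowering the total, so the ratio stays up. If the cells haven't settled by 14 hours, the phosphorylated form will still be somewhat elevated, which pushes the ratio the same way.

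So I'd expect less total β-catenin relative to γ-tubulin, a similar or somewhat stronger phospho band, and a higher ratio than in the matched β-galactosidase controls. The stable, cadherin-bound pool may keep the change modest.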